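A bunt screen is meant to tell wheat breeders which genes will protect a crop against that fungus. Chill seedlings for weeks and raise them under glass, however, and lines that resist outdoors can fail, probably owing to the prolonged cold. An artificial setting can make an organism seem easier to defeat than it is.

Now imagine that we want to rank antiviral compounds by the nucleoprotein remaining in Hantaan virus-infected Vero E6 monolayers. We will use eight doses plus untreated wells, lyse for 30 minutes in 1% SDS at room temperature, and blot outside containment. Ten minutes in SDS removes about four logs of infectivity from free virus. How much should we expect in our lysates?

Notice that we have changed settings between the evidence and its use. The virus suspension is our greenhouse, and the infected cell layer is our field. If you answered "none", you have overestimated susceptibility just as the breeder does. The breeder loses a gene, but we could expose a colleague, so we cannot average over trials or tolerate an occasional failure.

Expect surviving virus. Unheated SDS fails on these monolayers, while the weaker detergent NP-40, at 0.5% for 30 minutes, leaves none detectable. You couldn't deduce that from denaturing strength or suspension tests. So begin with NP-40 and validate on the fullest untreated infected wells. Remove the detergent, give survivors at least 7–9 days on fresh cells, and reject the treatment if even one replicate produces immunostained plaques.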